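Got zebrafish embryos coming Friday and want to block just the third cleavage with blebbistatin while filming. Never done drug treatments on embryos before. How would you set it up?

I'd pulse dechorionated embryos from the end of the second cleavage, using Friday's first clutch to work out timing. At 28.5°C, the third cleavage comes at about 75 minutes, with only 15 minutes between divisions. Washout may be too slow to spare the fourth.

1. Use para-nitroblebbistatin if imaging GFP, because blue light inactivates ordinary blebbistatin and makes it phototoxic. Otherwise, use red-filtered transmitted light.
2. Keep pairs separated by dividers until you're ready, and collect eggs within five minutes of laying.
3. Dechorionate with forceps or 1 mg/ml pronase, then rinse well. Use glass pipettes and agarose-coated dishes, and keep embryos submerged, as they burst at the surface.
4. Seat five to ten in open agarose wells in E3, since embedding slows exchange. Film every 20 to 30 seconds.
5. As the second furrow finishes, add an equal volume of warm, freshly diluted 2× drug. Try 25, 50 and 100 µM final, watching for crystals, alongside matched DMSO at 1% or less.
6. Once control siblings reach eight cells, wash three times.

Keep filming through the fifth cleavage, because furrows can form and then regress. If the third completes, dose five minutes earlier. If the fourth also fails, shorten the pulse or try inactivating ordinary blebbistatin with brief blue light, including an illuminated control. Practise dechorionating on spare embryos first.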